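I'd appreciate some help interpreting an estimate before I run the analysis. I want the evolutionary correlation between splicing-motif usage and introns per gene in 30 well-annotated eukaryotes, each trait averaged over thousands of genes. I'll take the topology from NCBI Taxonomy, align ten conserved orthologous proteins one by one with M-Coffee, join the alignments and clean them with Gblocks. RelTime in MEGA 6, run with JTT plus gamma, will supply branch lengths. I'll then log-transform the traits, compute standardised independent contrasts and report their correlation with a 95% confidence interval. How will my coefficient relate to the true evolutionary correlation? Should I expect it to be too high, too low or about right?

Independent contrasts were developed for continuous traits such as body size. They rely on precise species means, a reasonable tree and change that is roughly Brownian. Genomic averages over thousands of genes meet the first condition well, so the sampling error that ordinarily pulls a correlation towards zero should be small.

The tree is less certain, because proteins saturate over deep eukaryotic distances, and another substitution model could give different relative branch lengths from JTT plus gamma. However, each contrast is divided by the same quantity for both traits, so length errors mainly reweight the observations. Changing the conclusion would take distortions severe enough for a few contrasts to dominate. Reasonable models applied to conserved, trimmed proteins usually give closely proportional lengths, and even a 30% error in length changes a contrast by only roughly 15%. This costs a little precision without a consistent direction of bias.

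Intron numbers also depart from Brownian change, since some lineages have lost introns in bursts. Log transformation moderates this, and the remaining unevenness is more likely to make the interval somewhat optimistic than to shift the coefficient systematically. Plotting absolute contrasts against their standard deviations will reveal poor scaling or a dominant contrast.

The coefficient should therefore be about right, though imprecise. It should be computed through the origin, with 29 contrasts if the topology is fully resolved. An estimate of 0.5 would carry a 95% interval of roughly 0.2 to 0.7, much wider than any likely effect of the substitution model.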